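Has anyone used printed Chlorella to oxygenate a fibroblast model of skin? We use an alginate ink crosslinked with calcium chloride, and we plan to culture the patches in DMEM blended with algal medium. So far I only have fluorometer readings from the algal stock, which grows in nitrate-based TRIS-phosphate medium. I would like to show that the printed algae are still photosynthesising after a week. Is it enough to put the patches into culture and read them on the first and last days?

The usual routine is to move gels from the crosslinker directly into culture medium, but a poor final reading then cannot distinguish an unsuitable medium from a harmful transfer. Printed Scenedesmus can die days after passing straight from strontium into an RPMI blend. An immediate five-minute soak in its own TRIS-phosphate (TP) medium prevents that, while a fast rinse barely helps.

The cause is unknown, and your alga, crosslinker and medium all differ, so test whether this carries over. As soon as you remove the calcium bath, divide the patches three ways.

1. Submerge one set fully in TP for five minutes, then move it into your blend.
2. Put another directly into the blend.
3. Keep algae-only patches in TP.

On days one, four and seven, note greening and calculate Y(II) = (Fm′ − F)/Fm′ from steady fluorescence in the light (F) and the saturating-pulse peak (Fm′). If early yields are low, check dissolved oxygen before giving up. Adopt the soak if it improves algal recovery without reducing fibroblast viability.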